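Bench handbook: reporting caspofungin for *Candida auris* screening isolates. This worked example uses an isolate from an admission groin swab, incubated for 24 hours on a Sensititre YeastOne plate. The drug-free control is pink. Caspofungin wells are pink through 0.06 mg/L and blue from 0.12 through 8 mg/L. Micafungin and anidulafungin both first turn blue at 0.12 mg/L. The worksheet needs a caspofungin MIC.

1. Take the first purple or blue well, because that is the standard endpoint.
2. Check whether the whole row is pink. Inhibited wild-type *C. auris* can keep every caspofungin well pink, and such rows are read at about 50% less growth than the control, ignoring color. This row turns blue, so the color reading stands.
3. Read micafungin and anidulafungin by color, because either MIC above 0.25 mg/L suggests an *FKS1* mutation. Neither exceeds that here.
4. Record caspofungin as 0.12 mg/L, since nothing calls for a different endpoint.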